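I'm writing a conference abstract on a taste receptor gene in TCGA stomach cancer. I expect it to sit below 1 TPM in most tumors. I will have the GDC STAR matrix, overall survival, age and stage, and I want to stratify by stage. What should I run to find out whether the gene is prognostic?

Commit to STAR as primary today, then add Xena's legacy RSEM values. With another faint gene, LHFPL5, these sources order patients differently enough to change significance, which one matrix cannot reveal. That may or may not extend to yours, so comparing them is a sensible first step.

Among patients with complete data in both, scale each source to mean 0 and standard deviation 1. Fit the same age-adjusted, stage-stratified Cox model twice. Give both hazard ratios and intervals, the rank correlation and the share changing median group. Claim robustness to this processing only if the conclusions match.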